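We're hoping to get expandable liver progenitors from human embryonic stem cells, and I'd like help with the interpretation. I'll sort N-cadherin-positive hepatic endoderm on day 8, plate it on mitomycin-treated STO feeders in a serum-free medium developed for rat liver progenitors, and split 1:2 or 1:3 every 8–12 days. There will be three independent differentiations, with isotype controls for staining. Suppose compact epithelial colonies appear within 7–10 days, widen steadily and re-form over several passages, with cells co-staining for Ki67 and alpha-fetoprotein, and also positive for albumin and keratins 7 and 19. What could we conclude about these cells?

If this interpretation turned out wrong despite clean isotype controls, where would I look? Those controls say nothing about species, and STO is an immortal line, so feeders escaping mitomycin could grow through repeated passages. But to mislead me, mouse fibroblasts would have to form compact epithelia and express alpha-fetoprotein, albumin and both keratins. Escaped STO cells should instead give spindle-shaped overgrowth lacking those markers. Finding Ki67 and alpha-fetoprotein in the same cells ties the proliferation to the hepatic population, so I dismiss feeders as the source.

Could I be seeing surviving hepatic cells that merely regroup after each gentle split? That would give progressively sparser cultures. Steadily widening, Ki67-positive colonies that recover over several passages indicate real growth. If they refill the dish each time, five splits would represent roughly 30- to 240-fold expansion.

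The remaining way to go wrong is to treat markers as proof of potential. Albumin alongside keratins 7 and 19 suggests both hepatocyte and biliary competence, but it doesn't show that either mature cell type can be made. That limits the wording without undermining the identification.

I would conclude that the sorted human hepatic endoderm yields proliferating cells with a hepatoblast-like progenitor phenotype, expandable over the passages tested. To call them bipotent, I would next differentiate them, ideally from single-cell clones, into functional hepatocyte-like cells and duct-forming cholangiocyte-like cells.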